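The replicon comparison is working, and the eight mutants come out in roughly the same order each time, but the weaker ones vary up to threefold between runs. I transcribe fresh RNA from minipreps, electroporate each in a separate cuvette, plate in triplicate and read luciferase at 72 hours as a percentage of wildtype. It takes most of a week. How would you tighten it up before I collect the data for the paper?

I would first normalise each cuvette to its own 4 hour luciferase reading. That signal comes mainly from translation of input RNA, so it corrects for delivery, probably your largest source of variation. Triplicate wells from one cuvette only capture plating and reading error.

1. Make one sequence-verified midiprep per construct from a fresh single colony, then linearise and purify enough for the whole study. Transcribe all constructs side by side, treat with DNase, check integrity on a gel and freeze single-use aliquots at minus 80. This also takes a day or so off each run.

2. Standardise the cells, since weak replicons are particularly sensitive to permissiveness. Use one frozen bank, a narrow passage range and one serum lot, and harvest at about 70 to 80% confluence.

3. Draw every cuvette from one cell suspension, with equal RNA mass, and pulse immediately after mixing. Vary the order between runs, and put wildtype first and last to reveal drift.

4. Include a polymerase-dead control every time. Weak mutants may sit near the residual input signal, where threefold differences mean little. Report any that overlap it as indistinguishable from that control.

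5. Read at 4, 24, 48 and 72 hours in one pilot. If wildtype has plateaued or the cells are overgrown by 72 hours, use 48, provided the weak mutants have cleared background. Freeze the lysates and read each run together.

6. Collect three or four independent runs using at least two RNA preparations. Analyse log-transformed ratios of late to 4 hour signal, with run as a blocking factor, and plot each run's value on a log axis.

In the pilot, electroporate wildtype and two weak mutants in duplicate. If duplicates still disagree after normalisation, put your effort into two cuvettes per construct with fewer wells. If they agree but subsequent runs differ, cell state is the likelier cause, and extra independent runs will help more.

Save a well for RNA too, since revertants or trace wildtype can overtake a weak replicon within 72 hours, though how often is unclear. If a mutant climbs late or stays erratic, sequence an RT-PCR product across the mutation, using a sample well above the polymerase-dead background. If the trace shows wildtype peaks, that reading overstates mutant fitness, so repeat from a fresh clone and report reversion if they recur.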